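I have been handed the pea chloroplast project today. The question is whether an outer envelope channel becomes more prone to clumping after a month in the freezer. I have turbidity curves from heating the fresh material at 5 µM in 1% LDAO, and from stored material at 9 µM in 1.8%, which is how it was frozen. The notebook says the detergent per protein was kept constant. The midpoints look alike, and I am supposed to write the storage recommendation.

First I must rescan fresh and stored material at identical protein and detergent concentrations and one heating rate. Despite the constant ratio and abundant micelles, the stored sample's additional LDAO could outweigh its additional protein, lifting the midpoint and hiding freezer damage. That behaviour is not established for this channel, so I will test fresh material twice over: 5 to 25 µM at 1% LDAO, then 2.5 to 20 µM with LDAO rising proportionally from 0.5 to 4%. The slopes could have opposite signs, so neither can substitute for the other.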